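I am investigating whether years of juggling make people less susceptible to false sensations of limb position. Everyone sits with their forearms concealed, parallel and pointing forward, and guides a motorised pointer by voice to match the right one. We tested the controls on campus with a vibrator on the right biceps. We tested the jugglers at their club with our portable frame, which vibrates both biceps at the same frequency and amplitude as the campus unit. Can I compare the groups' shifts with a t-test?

A quick comparison could credit juggling with a difference created by your equipment. When forearms are parallel, stimulating the second biceps lowers the judged arm's extension illusion by approximately a fifth, apparently because position sense draws on both arms. Your jugglers could look 2–3° less susceptible even if training does nothing. Since group and apparatus coincide completely, statistical adjustment cannot separate them.

Retest both groups on one apparatus, vibrating only the right biceps. If the frame cannot drive one side alone, have everyone rotate the left forearm outward by about 90° at the same elevation, where its vibration has little effect.

Start each trial with both arms' flexors contracting for three seconds at 30–50% effort at the test angle. Take a resting judgement, apply 70–80 Hz at about 1 mm for 30 seconds, and take another before switching off. Obtain at least three repeats, with baseline recovery between them, and compare the groups using each person's mean shift.

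Do not just add a fixed amount to the jugglers' existing scores. The reduction is poorly established beyond young men, and you would need one-arm and two-arm trials to learn its size in jugglers.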